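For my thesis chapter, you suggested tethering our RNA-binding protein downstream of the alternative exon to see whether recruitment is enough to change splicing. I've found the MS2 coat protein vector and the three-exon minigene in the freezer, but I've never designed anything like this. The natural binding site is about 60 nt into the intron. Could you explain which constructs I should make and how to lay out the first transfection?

You need a reporter with MS2 hairpins in place of the natural site, a coat protein (MCP) fusion, and controls showing that any effect depends on recruitment. Sequence both freezer plasmids first, and check that the minigene gives both isoforms in your cells.

Make these constructs:

1. Build the tethering reporter by replacing the natural site, about 60 nt into the intron, with two MS2 hairpins. Keep them clear of the splice sites and branch point, and check that you haven't created a cryptic site.
2. Make a matched reporter with binding-defective hairpins, for example with the bulged adenosine deleted.
3. Fuse MCP to your protein through a flexible linker, with an epitope tag and a nuclear localization signal. Use a non-aggregating MCP variant, and check whether your vector already supplies these features.
4. Make MCP alone and your protein alone in the same backbone.

For the first transfection, seed HEK293T or your usual line in 24-well plates to reach about 70% confluence. Cross both reporters with empty vector, MCP alone, protein alone and the fusion, giving eight conditions in duplicate. Use 100 ng reporter and 100 ng effector, topped up to 500 ng with empty vector. Use the remaining wells for 25 and 300 ng fusion on the tethering reporter, and the original minigene with and without your protein.

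Harvest at 24 to 48 hours, treat the RNA with DNase, and run about 25 PCR cycles with a vector-specific primer to exclude the endogenous transcript. Include a no-RT control, and blot parallel wells for the tag. Repeat on three separate days.

Recruitment is sufficient if the fusion shifts inclusion only with intact hairpins, while neither half does alone. If both reporters shift, lower the dose or disable the protein's own RNA binding. If neither does despite good expression, move MCP to the other terminus or try four hairpins. A known regulator fused to MCP, such as RBFOX1, makes a useful positive control.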